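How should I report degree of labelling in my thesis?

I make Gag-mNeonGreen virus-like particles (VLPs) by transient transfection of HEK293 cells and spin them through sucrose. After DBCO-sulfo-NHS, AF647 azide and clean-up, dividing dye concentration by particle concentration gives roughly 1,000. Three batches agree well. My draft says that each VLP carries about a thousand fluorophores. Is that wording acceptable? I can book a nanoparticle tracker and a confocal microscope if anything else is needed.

Best answer: Hold that sentence until you know whether extracellular vesicles (EVs) explain your number. They come through the sucrose with VLPs, and a shared parent cell does not guarantee shared reactivity. With this chemistry, a minority of EVs can carry practically the whole signal while only around 5% of VLPs show dye. Different membrane protein content is the likely reason, although that is unproven.

First, run the tracker in fluorescence mode for VLPs and scatter mode for everything. Your EV fraction is f = 1 − VLPs/total.

Second, subtract a control lacking DBCO to get the corrected dyes per particle, M. Then M/f is what each EV would carry if VLPs had none.

Third, find out whether EVs really label that heavily. Prepare some from mock-transfected cells, react them under identical conditions at the EV concentration in your mixture, and call their dyes per particle E. Grow and harvest these cells on your usual schedule. EVs from a spare untransfected flask at plateau can take roughly double the dye.

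Fourth, calculate dyes per VLP as (M − fE)/(1 − f), carrying through the replicate errors. When E is close to M/f, nothing measurable remains for the VLPs. This relies on mock EVs behaving like yours, so you also need images.

Fifth, count green-only, AF647-only and double-positive spots, treating peaks over about 200 nm apart as different objects. Double positives divided by all green spots is the figure your thesis needs. Compare spot brightness as well, and say "detectably labelled", since confocal imaging can miss tens of dyes.

Sixth, compare the AF647-only share of all spots with f. A match suggests that almost every EV is labelled, though only indirectly, as unlabelled EVs are invisible.

If the calculation and images both favour EVs, report that. You could then adopt EVs as your carrier, or explore genetic display if VLPs are essential.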